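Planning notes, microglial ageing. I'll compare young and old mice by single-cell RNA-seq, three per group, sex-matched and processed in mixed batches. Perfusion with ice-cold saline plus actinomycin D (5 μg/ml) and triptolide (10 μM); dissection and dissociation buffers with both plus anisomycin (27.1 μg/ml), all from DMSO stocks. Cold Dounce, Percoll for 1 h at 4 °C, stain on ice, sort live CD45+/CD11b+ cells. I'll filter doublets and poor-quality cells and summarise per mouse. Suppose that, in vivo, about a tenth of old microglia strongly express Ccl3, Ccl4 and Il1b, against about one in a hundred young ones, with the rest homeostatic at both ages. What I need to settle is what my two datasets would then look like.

Ccl3, Ccl4 and Il1b are among the genes that handling can induce, so the first comparison is between induction and your means of stopping it. Warm digestion can switch them on within tens of minutes. Your tissue is chilled from perfusion onwards, with roughly 4 µM actinomycin D and 10 µM triptolide, both ample concentrations. Even if penetration is incomplete, transcription near 4 °C is minimal, including during the Percoll hour. Erasing your contrast would require strong induction in a large share of young cells, which is implausible here.

The inhibitors could themselves distort the profile. Anisomycin, at roughly 100 µM, can activate p38 and JNK, but turning that signal into new RNA requires the transcription you have blocked. The DMSO, probably below 1%, should do little in the cold. Blocking synthesis also exposes short-lived transcripts to decay. Their half-lives can be roughly 30 to 60 minutes at 37 °C, but cooling should extend these to many hours, against perhaps three hours of processing. Modest losses would affect both ages, and strongly expressing cells would remain recognisable.

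Your gate also admits monocytes, neutrophils and border macrophages, some of which express Il1b. After perfusion these should be a small minority, and they separate readily from microglia by their overall profiles, so they need only be excluded when you count.

I would expect your datasets to reflect the biology you describe. Both will be dominated by homeostatic microglia expressing P2ry12, Tmem119 and Cx3cr1, with little Fos or Jun handling signature. A Ccl3/Ccl4/Il1b subset will make up about 10% of old microglia and 1% of young ones, or roughly 300 versus 30 cells per 3,000 recovered from a mouse. Per-mouse summaries will show those genes up to about tenfold higher in old animals, less if the other cells express them weakly, with the difference coming from the size of that subset.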